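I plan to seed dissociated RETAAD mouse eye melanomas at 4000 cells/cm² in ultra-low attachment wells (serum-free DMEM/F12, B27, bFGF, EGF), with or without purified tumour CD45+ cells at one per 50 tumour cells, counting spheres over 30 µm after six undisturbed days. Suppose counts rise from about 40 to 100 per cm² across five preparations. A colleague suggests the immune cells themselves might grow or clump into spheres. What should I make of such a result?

A consistent rise from 40 to 100 would mean that the CD45+ cells promote sphere formation by the melanoma cells, about 2.5-fold. There are too few immune cells to make up the extra spheres themselves.

At one per 50, you add only 80 leukocytes per cm², yet you gain 60 spheres per cm². A 30 µm cluster needs roughly ten cells, depending on their size, so even if every leukocyte survived and clumped, you would get only about eight clusters. Even large macrophages, at roughly five per cluster, would supply only about 16.

Growth is no better an explanation. Three quarters of the added cells would each have to found a colony, in serum-free medium with no added IL-2, M-CSF or GM-CSF. Mature tumour leukocytes mostly persist without dividing or die under those conditions, and EGF and bFGF will not drive that kind of expansion.

Report sphere-forming efficiency as rising from 1% to 2.5% of seeded tumour cells, using the five preparations as paired replicates.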